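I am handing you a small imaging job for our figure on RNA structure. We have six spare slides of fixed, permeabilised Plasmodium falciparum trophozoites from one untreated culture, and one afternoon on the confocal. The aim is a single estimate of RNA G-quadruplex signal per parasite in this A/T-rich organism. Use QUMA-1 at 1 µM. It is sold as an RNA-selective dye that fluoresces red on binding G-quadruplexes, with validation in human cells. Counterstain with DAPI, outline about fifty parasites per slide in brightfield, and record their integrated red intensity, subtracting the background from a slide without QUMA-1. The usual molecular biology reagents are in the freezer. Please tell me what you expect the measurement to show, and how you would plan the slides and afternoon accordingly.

An A/T-rich genome suggests few quadruplexes and a faint signal, but the dye meets the whole contents of a fixed cell. Trophozoites are packed with ribosomes, whose RNA is richer in G than the genome average, and later ones are replicating their DNA. The parasite also has G-rich telomeres, as I know from its general biology. Permeabilisation exposes all of this to the dye.

Selectivity in human cells reflects the balance of targets and competitors there. Here, true RNA quadruplexes may be scarce enough that weak binding to other RNA, or to abundant A/T-rich DNA, supplies much of the light. Your brightfield outline includes the nucleus, so all of it would be counted. The slide without dye cannot correct for this, because the unwanted signal also needs dye.

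Other worries look smaller. Haemozoin and autofluorescence are represented on the blank, as is DAPI bleed-through if that slide is counterstained. Host nuclei are absent from mature red cells. Fifty parasites per slide is plenty for describing one culture, so five identical stained slides would add precision without identifying the source.

I therefore expect measurable red fluorescence, quite possibly including a substantial part that is not RNA. I am fairly confident of seeing signal, but unsure of that share. Overlap with DAPI would not settle it, since nuclei contain RNA too.

Use one slide as the dye-free blank, two for mock digestion, two for RNase A plus T1, and one for RNase-free DNase. Digest for about an hour at 37 °C, wash, stain together, and image at fixed settings, with loss of DAPI confirming that the DNase worked. Folded quadruplexes can resist RNase, so the DNase slide helps to interpret whatever remains.

Report the mock value minus the RNase value as RNase-sensitive QUMA-1 signal per parasite, which still does not prove quadruplex structure or folding in life. If RNase changes little and DNase removes the red signal, leave the estimate out of the RNA figure.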